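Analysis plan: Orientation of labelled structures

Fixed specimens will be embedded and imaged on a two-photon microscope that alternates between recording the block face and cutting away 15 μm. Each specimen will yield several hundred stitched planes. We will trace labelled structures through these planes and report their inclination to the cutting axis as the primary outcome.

Because each plane follows a separate cut, small shifts can accumulate, possibly to a few hundred microns along one axis. Tissue registration cannot distinguish this from inclination. We will therefore surround specimens with 90 μm fluorescent spheres, a few hundred per plane, whose cross-sections should remain concentric. All plane offsets will be fitted jointly to matched centre displacements by least squares, weighted by inverse summed centre variances, with one plane fixed. We will subtract these offsets before calculating angles. As the drift estimate rests on one instrument, we will report our own.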